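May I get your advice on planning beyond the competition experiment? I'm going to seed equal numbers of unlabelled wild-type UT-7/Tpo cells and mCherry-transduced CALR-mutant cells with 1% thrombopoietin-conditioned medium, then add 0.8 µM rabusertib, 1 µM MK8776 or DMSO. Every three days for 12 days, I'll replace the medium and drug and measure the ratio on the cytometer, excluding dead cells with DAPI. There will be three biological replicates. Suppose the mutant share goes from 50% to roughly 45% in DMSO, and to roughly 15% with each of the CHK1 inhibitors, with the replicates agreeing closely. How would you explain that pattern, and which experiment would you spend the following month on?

Your cytometer reports the relative numbers of live red and non-red cells, so consider what it would show if CALR made no difference. A fitness cost from mCherry would appear in DMSO too. There, the mutant-to-wild-type ratio falls only from 1 to 0.82, compared with 0.18 under either inhibitor. That additional 4.6-fold depletion is far beyond the baseline cost. Reporter silencing would likewise have to be strongly drug-dependent to explain it, which is unlikely.

Faster-cycling cells can be more vulnerable to CHK1 inhibition, but your nearly stable DMSO mixture shows that net growth is similar in this medium. A peculiarity of this particular mutant line remains possible, and is best addressed within the follow-up. Agreement between two chemically distinct inhibitors supports CHK1 as the relevant target.

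I would read this as greater CHK1 dependence in the CALR-mutant cells, costing them roughly 0.18 doublings per day relative to wild type. The likeliest explanation is increased replication stress, with forks collapsing when CHK1 is inhibited, although the ratio alone cannot separate death from arrest.

I would spend the month testing that mechanism. Treat both lines for about 6, 24 and 48 hours in the same medium, and measure EdU, DNA content, γ-H2AX, phospho-RPA and cleaved caspase-3, alongside absolute counts. Include an independent mutant or corrected line if available to tie the effect to CALR. The prediction is excess S-phase damage in mutants before apoptosis begins, which would justify moving on to primary patient cells.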